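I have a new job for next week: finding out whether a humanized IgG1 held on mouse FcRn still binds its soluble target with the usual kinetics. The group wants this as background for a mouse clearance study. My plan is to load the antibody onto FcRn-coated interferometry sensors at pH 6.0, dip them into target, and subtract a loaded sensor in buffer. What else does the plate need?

Some antibodies come off Fc receptor sensors faster once they have bound antigen. My buffer sensor would never experience that extra loss, so subtracting it would leave the loss in my binding curve. Within minutes it can exceed everything the antigen adds, and I could see a fall with hardly any rise and wrongly blame poor binding. For FcRn this is established for an IgG1 against NECL-5, so I should check my own combination.

The first plate therefore needs four sensors with matched loading. Three will carry our antibody and go into target, an unrelated protein and plain buffer. The fourth will carry an unrelated antibody and go into target. I will use my top concentration, 20 µg/mL, hold everything at pH 6.0, and record for ten minutes.

I must read the traces before subtraction. If only our antibody with its target falls faster than the buffer sensor, the pair is affected, and dipping beneath that sensor confirms release. In that event I will tell the group, measure target kinetics with the antibody covalently coupled, and make sure the fall is gone. I will use the original plan only after a pass.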